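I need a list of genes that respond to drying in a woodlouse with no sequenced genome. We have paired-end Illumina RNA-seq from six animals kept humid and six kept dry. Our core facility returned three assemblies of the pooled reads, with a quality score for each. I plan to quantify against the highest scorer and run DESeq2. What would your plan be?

Assembly scores reward different things, so picking one largely picks your reference. RSEM-EVAL favors completeness, tolerating duplicates and misassemblies despite its size penalty. TransRate favors lean, correct assemblies, tolerating fragments. Both duplicates and fragments can split a gene's counts.

Before quantifying, run both scores using matching reads and length cutoffs. Agreement varies between labs, so see whether your rankings flip. Drop assemblies clearly short of complete BUSCOs or proteins spanned by single contigs. From comparably complete survivors, take the one with the fewest duplicated BUSCOs. The benefit to expression accuracy remains untested.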